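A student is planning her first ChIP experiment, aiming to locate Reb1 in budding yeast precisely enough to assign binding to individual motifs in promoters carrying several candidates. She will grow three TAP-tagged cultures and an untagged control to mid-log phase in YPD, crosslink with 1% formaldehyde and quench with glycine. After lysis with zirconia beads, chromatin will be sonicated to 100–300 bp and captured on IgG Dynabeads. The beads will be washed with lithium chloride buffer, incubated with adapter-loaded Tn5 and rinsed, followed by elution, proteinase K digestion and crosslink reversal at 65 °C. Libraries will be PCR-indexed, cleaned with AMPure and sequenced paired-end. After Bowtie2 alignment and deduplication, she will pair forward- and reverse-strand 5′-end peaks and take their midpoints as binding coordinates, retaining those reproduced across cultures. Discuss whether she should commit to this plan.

Whether she can separate neighbouring motifs depends on what physically determines the ends of her reads. Several earlier steps look reasonably safe. The protein A portion of the TAP tag binds IgG as intended, and the untagged strain reveals chromatin that sticks to the beads. Formaldehyde can capture neighbouring proteins, but Reb1 binds DNA directly and should give strong enrichment at its own sites. Lithium chloride could impair the enzyme if carried over, although routine buffer exchange handles that. AMPure can lose short inserts, but mainly at a cost to yield.

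The difficulty lies between Tn5 and the analysis. Pairing forward and reverse 5′-end peaks gives precise coordinates when an exonuclease has digested each strand up to the crosslinked protein, creating two sharp borders. Her protocol has no such step. Her read ends will mark wherever Tn5 inserted into exposed DNA on fragments of 100–300 bp.

Tn5 also does more than attach adapters, because it chooses where to insert. It has sequence preferences and avoids DNA covered by nucleosomes or other proteins. Reb1 typically binds in nucleosome-depleted promoter regions, so insertion peaks may reflect favoured sequences and the shape of that open region. Reb1 may leave a local footprint, but the strongest peaks need not flank it symmetrically. Their midpoint could be displaced by tens of bases, as a rough estimate, enough to select the wrong motif or fall between two occupied ones.

Her safeguards would not catch this. The same insertion preferences will recur in every culture, so misleading peaks can reproduce well, and the untagged control contains too little promoter DNA to model them. Paired-end sequencing defines fragments accurately without locating the crosslink.

She should make one change before committing: replace tagmentation with a ligation-based ChIP-exo workflow, using on-bead lambda exonuclease digestion and pairing peaks from the exonuclease-defined read ends. I am fairly confident the current plan would identify bound promoters, but it carries a high risk of misassigning closely spaced motifs.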